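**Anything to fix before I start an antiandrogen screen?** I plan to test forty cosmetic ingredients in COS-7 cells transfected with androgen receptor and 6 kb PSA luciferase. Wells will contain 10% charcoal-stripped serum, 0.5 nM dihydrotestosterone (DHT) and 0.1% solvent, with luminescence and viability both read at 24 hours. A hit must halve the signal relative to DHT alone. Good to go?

**Best answer:** Dying cells masquerading as inhibition are the familiar worry, and your viability readout handles that.

However, everything rests on one stimulus level that you haven't tied to this particular readout. An input sufficient for a strong responder can leave a weaker one indistinguishable from background. Something similar happens in inflammation-reporter mice, where staining reveals a powerful endotoxin response but can miss real inflammation from carbon particles, probably through poor sensitivity.

Your equivalent of the blank section could be the DHT-only well. With no induction to block, real antagonists would pass as inactive.

Although 0.5 nM sounds reasonable from receptor affinity, the promoter can demand much more. In COS-7, PSA can remain nearly silent even at 1 nM, where a tandem-element reporter works well, then climb steeply by 10 nM. Evidence from different labs is mixed, so spend a plate checking.

Run vehicle and 0.5, 1, 2, 3, 5, 10, 30 and 100 nM. Pick a clearly inducing dose below the plateau, since excess DHT masks competitive antagonists, and confirm that a known antagonist meets your hit criterion. If you need to keep hormone low, pilot the tandem reporter at 1 nM instead.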